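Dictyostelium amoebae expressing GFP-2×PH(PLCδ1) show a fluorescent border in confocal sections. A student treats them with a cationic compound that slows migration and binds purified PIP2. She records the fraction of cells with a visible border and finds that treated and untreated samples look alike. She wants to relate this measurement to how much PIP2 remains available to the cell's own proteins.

Start with a simple equilibrium model. If L is free PIP2 and K is the probe's effective dissociation constant, the bound fraction of probe is

f = L/(K + L).

Suppose a binder halves L. Starting at L = 20K, f moves from about 0.95 to 0.91, which is invisible when scoring borders. Starting at L = K, it moves from 0.50 to 0.33. Far below K, there is hardly any border to lose. A tight probe can thus keep its lipid while weaker cellular partners lose theirs, and sensitivity is best at intermediate labeling.

The student should therefore induce a weak PIP2-consuming enzyme, such as myristoylated p110α, until borders are partly lost. With active enzyme and with a catalytically dead control, she calculates

D = percentage labeled without compound − percentage labeled with compound.

Sequestration predicts D(active) > D(dead). It also predicts that otherwise harmless enzyme expression will make probe-free cells grow poorly at a tolerated dose.

Competition is inferred from neomycin in yeast, so amoebae need a pilot with a known binder. Because depletion also lowers L, she must measure total PIP2 too.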